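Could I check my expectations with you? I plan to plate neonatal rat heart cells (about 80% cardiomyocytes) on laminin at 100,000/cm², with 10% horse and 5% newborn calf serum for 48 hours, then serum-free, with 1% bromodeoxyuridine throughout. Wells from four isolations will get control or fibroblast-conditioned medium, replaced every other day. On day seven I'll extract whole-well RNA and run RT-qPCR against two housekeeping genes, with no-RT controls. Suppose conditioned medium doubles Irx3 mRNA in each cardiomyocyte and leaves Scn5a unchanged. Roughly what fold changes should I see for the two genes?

What catches my eye is the 20% of cells that aren't cardiomyocytes. They're probably mostly fibroblasts, and in a whole-well extract they contribute housekeeping RNA but little Irx3 or Scn5a. If conditioned medium made them multiply, it would dilute both transcripts without any change inside the myocytes.

How much growth would that take? Assuming roughly equal RNA per cell, hiding a twofold rise would need the myocyte share to fall from 80% to 40%. That means going from 20 to 120 non-myocytes for every 80 myocytes, a sixfold expansion in the treated wells alone. Even one full extra doubling would only bring the share to 67%, giving about 1.7 for Irx3 and 0.8 for Scn5a.

Your conditions leave little room for even that. Bromodeoxyuridine is there throughout to hold back dividing cells, serum is gone after 48 hours, and neonatal myocytes themselves barely divide. Control and treated wells also start from the same isolations, so differences in starting purity cancel when you compare within each preparation. A drift of a few percentage points would be lost in ordinary qPCR scatter.

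Does a steady 20% of other cells blunt the fold change? Their housekeeping RNA is the same in both arms, so it drops out of the ratio. If they make essentially no Irx3, you recover the full doubling. Even if they made as much as the myocytes and didn't respond, you'd get 0.8 × 2 + 0.2, or 1.8.

So expect about twofold for Irx3, meaning a normalised Ct roughly one cycle earlier, and about onefold for Scn5a, with no consistent Ct shift across your four isolations.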